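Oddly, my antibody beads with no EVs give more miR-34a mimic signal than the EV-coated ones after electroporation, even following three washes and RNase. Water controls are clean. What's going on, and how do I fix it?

Most likely the mimic is adsorbing to the beads, where the duplex partly survives washing and RNase A, especially in PBS. An EV coat probably masks sticky surface, so bare beads collect more. The pulse may also precipitate your mimic. Aluminium electrodes shed ions that form RNA aggregates, which follow the beads through washes and resist RNase.

Block the beads with 25 µg/mL poly(A) RNA in electroporation buffer for 5 minutes at room temperature before adding mimic, and leave it in. It suits stem-loop TaqMan, but check assays that use poly(A) tailing. Beads vary, so confirm that the unpulsed signal falls, and otherwise try 0.5% nuclease-free BSA and 0.1 mg/mL tRNA. More RNase A helps little, and extra washes lose EVs.

To distinguish the causes, run bare beads with mimic, unpulsed, pulsed, and pulsed with 1 mM EDTA. Also digest some free mimic in your usual buffer. Signal without a pulse indicates adsorption, pulse-dependent signal that falls with EDTA indicates aggregates, and surviving free mimic means inadequate digestion.

For aggregates, keep the EDTA, lower the mimic concentration, and use non-aluminium electrodes if available. For poor digestion, wash out the EDTA and use Benzonase with 2 mM magnesium for 30 minutes at 37 °C. Move the beads to a fresh tube at the last wash, because the plastic holds RNA too.

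Don't subtract the bare-bead signal, as it overestimates background. Count as loaded only what survives nuclease alone but disappears with nuclease plus 1% Triton X-100. If background persists, electroporate in suspension without poly(A), digest, and then capture. If blocked EV beads gain nothing from pulsing, try short pulses at up to 3 kV/cm, then transfecting the producer cells.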